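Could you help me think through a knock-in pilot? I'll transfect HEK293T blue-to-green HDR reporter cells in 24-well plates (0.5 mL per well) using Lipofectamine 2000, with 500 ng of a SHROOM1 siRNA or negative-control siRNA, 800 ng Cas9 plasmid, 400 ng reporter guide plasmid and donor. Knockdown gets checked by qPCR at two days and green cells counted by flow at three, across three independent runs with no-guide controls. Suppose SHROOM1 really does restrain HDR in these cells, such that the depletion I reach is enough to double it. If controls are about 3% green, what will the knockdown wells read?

Let's start with what goes into each well. Our 500 ng of siRNA is roughly 38 pmol, or 75 nM, so we won't run short. We also have 1.7 µg of nucleic acid before adding donor, against a usual load of about 0.5 to 0.8 µg. That could exceed the capacity of a standard lipid dose, while scaling up the lipid could cost viability. But both arms carry the same load, and our 3% baseline already includes those losses.

Next we put two clocks side by side. The siRNA should remove much of the message within roughly 12 to 24 hours, with protein following at its own turnover rate. Meanwhile, plasmid Cas9 has to be expressed and loaded, so cutting and repair build over the first two days, and green protein needs roughly another half day to a day to show. Could editing finish before SHROOM1 falls? The earliest events will see less depletion, but the two processes overlap substantially. Erasing the effect would take a protein that persists through most of that window, which sits poorly with our assumption that the depletion achieved is enough to double HDR. The lag could trim the gain, and qPCR wouldn't reveal it, so it is worth revisiting if the real result disappoints.

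Do we run out of editable cells? Even if only about half receive all the components, we are moving from 6% to 12% of those cells, which leaves plenty of room.

So we expect about 6% green in the knockdown wells, perhaps nearer 5% if early repairs precede depletion. For 20,000 live single cells, a doubling means roughly 1,200 green events against 600, with no-guide wells near zero. We should include blue-green double positives in the gate, since recently converted cells will still contain blue protein on day three.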